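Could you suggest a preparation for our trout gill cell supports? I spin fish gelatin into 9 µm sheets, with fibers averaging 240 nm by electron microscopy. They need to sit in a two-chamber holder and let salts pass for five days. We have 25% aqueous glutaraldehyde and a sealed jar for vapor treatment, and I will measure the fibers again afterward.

Make fresh sheets on top of roughly 175 µm of electrospun polyvinylpyrrolidone (PVP), because the jar's humidity can melt unprotected fibers together. Give the joined layers 90 minutes of vapor in a fume hood. The PVP seems to soak up the water, becoming a film while leaving the gelatin open and unthickened. Let that film carry the sheet into your holder, then soak it away, quench with glycine and rinse. Protection is unproven for your fish gelatin, so compare diameters with and without PVP and confirm five-day survival.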